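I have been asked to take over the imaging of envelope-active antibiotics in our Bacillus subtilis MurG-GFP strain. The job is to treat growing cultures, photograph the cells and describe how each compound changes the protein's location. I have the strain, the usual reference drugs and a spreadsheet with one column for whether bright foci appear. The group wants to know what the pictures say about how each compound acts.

I should replace that column with three, for large foci, small membrane foci and cytosolic fluorescence. Large foci alone would put depolarizers and lipid II binders in the same bin. MurG apparently binds without the membrane potential and travels with fluid domains, some of which merge when depolarization clusters MreB.

With valinomycin I therefore expect big patches with small foci surviving beside them. Vancomycin should erase the small ones, and nisin should additionally push MurG into the cytosol. Since valinomycin leaves fewer small foci over time, I need pictures at both 10 and 30 minutes.

I will dose for 50–70% growth inhibition without lysis, treat near OD600 0.3 and reject cells that have lost phase density. Valinomycin and its medium control both get 300 mM KCl.

These patterns come from single representatives of each class, so I must reproduce them here. Any mechanism I claim will rest on DiSC3(5) plus GFP-MinD for the potential, and on overlays of unclustered, membrane-bound GFP-MreB taken 30 seconds apart, where complete overlap indicates arrested wall synthesis.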